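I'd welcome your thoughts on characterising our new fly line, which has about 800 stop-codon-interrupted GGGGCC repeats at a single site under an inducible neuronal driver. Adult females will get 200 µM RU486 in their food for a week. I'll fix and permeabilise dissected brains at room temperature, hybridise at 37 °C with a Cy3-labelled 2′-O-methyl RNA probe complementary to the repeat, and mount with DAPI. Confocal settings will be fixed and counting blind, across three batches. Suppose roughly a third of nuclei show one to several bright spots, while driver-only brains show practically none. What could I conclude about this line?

I'll start at the transgene, since it carries the same sequence as the RNA and is absent from driver-only brains. Could the probe be lighting up DNA? It would need the locus to be single-stranded, yet this very GC-rich duplex is never heat-denatured, and 37 °C should leave it closed. Transcription might expose short stretches, but a single insertion should give one spot, or occasionally two, and could hardly explain several bright ones. Binding to other cell components also seems unlikely, because those are present in the nearly blank controls.

Next I follow the transcript. It can stay at the gene, collect elsewhere in the nucleus, be exported or be degraded. A lone spot might be nascent RNA at the transcription site, whereas several suggest accumulation away from it. Diffuse and cytoplasmic RNA won't enter the count, and antisense RNA won't bind this probe.

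Then I consider what staining and counting leave out. Tightly folded RNA and deep tissue may label less well, and DAPI includes glia, which the driver shouldn't express in. These would mostly lower the positive fraction, and none would create the contrast with controls.

I would conclude that the line expresses the repeat and forms nuclear sense RNA foci, detectable in roughly a third of the nuclei scored after a week of induction. RNase treatment would be a simple confirmation, and uninduced siblings would show how tightly expression depends on RU486. Whether the foci are toxic, and whether the stop codons eliminate dipeptide production, are separate measurements.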